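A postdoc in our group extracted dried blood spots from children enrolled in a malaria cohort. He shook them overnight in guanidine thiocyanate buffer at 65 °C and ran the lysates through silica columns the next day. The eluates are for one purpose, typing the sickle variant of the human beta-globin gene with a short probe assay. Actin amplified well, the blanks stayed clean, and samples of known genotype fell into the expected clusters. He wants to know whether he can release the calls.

He can release them. Long incubation in this buffer is a concern when the target is scarce Plasmodium DNA. A night at 65 °C can leave that DNA undetectable even as human DNA recovery rises, so a good actin signal gives false reassurance. Such work calls for one to two hours of lysis and a weak parasite-positive control.

Here, however, the target is a human gene. The children belong to a malaria cohort, but no conclusion depends on recovering parasites from their blood. Actin and beta-globin come from the same genome, so actin is a suitable check on the extraction, and the known genotypes show that the assay separates the alleles.

He should finish in the ordinary way. That means inspecting the allelic discrimination plot for each plate, accepting samples that sit clearly within a cluster, and repeating any that amplify weakly or fall between clusters. He should then check the sample identifiers against the plate map and export the genotypes. There is no reason to extract the spots again or shorten his incubation.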